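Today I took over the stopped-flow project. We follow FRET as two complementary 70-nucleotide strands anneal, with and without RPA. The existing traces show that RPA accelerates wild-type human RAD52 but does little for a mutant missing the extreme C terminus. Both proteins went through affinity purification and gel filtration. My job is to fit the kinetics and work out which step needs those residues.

Any rate I fit could be an average over two kinds of particle. RAD52 may assemble into open rings that respond to RPA and closed rings that do not, and this deletion can favor the closed kind. Our purification would probably leave them together. I could end up inventing a kinetic role for residues that merely keep rings open.

The evidence is uneven across labs, so I need to look at our own material first. I will run both stocks on Resource S, using 25 mM HEPES pH 7.0, reductant and 0.2–0.6 M NaCl, and get EM class averages of each peak. If there are two forms, I will pause the gradient at the first peak for five column volumes, resume, and gel-filter the pools individually.

Then I can shoot open mutant against open wild type, counting ten subunits per ring. I will include magnesium, begin near 0.3 nM strands and RPA if the signal permits, and work up from under one ring per strand, because excess inhibits.

Restored stimulation would implicate ring opening. If it stays absent, I will test RPA binding directly.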